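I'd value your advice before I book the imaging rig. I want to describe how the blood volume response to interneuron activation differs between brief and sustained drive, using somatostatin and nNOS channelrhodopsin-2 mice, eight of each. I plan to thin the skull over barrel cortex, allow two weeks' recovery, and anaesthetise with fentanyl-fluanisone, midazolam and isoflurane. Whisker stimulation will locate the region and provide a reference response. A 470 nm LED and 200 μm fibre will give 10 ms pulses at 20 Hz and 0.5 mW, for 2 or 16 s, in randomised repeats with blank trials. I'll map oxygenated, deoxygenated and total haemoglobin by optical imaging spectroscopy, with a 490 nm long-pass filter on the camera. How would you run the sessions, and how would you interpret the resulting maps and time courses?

My first question is whether blue light could move the vessels without channelrhodopsin, since blank trials wouldn't reveal that. At a 20% duty cycle, 0.5 mW averages only 0.1 mW. I'd estimate warming of roughly a tenth of a degree or less, and direct light-induced dilation is mainly a concern at higher doses. It is unlikely to rival the evoked response, and a few opsin-negative littermates given the 16 s train would confirm that.

Next I wonder about LED light reaching the camera. The long-pass filter should remove most of it. Any spectral tail or fluorescence would switch on and off with the pulses, whereas haemoglobin changes develop over about a second and outlast the stimulus, so I could recognise it easily. Anaesthesia could also blunt the responses, but with isoflurane kept low and steady, the whisker response gives me a running check on vascular reactivity.

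I'd book the rig. In each session I'd let temperature and breathing stabilise, map the whisker response, centre the fibre there and interleave the durations and blanks. I'd allow roughly 30 s for brief trials and at least 70 s for long ones, extending these if baseline hasn't recovered, then repeat the whisker stimulus at the end.

I'd treat total haemoglobin as the blood volume measure and extract centre and surround time courses, comparing onset, peak, area and spatial spread per mouse. I expect a local increase in both lines, with rising oxygenated and falling deoxygenated haemoglobin indicating increased inflow. Sustained drive may add a plateau, a second phase or a surrounding decrease, and comparison with a prediction built from the 2 s response would show whether it is more than summation. I'd read these as consequences of activating each population, including its network effects, since separating direct vascular signalling from altered neuronal activity would need electrophysiology or pharmacology.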